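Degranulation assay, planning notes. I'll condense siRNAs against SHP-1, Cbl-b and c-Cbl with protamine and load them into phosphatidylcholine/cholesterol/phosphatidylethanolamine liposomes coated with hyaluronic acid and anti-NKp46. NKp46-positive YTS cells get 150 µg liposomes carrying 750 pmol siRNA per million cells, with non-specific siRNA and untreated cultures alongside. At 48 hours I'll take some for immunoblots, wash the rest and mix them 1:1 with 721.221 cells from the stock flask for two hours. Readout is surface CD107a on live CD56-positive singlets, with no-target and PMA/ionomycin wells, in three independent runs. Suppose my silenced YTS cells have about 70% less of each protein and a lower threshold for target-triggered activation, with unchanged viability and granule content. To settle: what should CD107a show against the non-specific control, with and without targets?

Hyaluronic acid binds CD44, and liposomes can be endocytosed non-specifically, so uptake need not depend on NKp46. Could the 721.221 cells be silenced too, making any effect partly theirs? They would need a meaningful dose and time to lose existing protein. Here they come straight from stock and meet only washed YTS cells, for two hours. Carry-over will be slight, and knockdown generally takes a day or more, so any difference belongs to the YTS cells.

With targets, the silenced cells should give a higher percentage of CD107a-positive cells than the non-specific control, probably with higher mean fluorescence too. A lower threshold means that more contacts trigger granule release. The size of the gain can't be calculated from 70% knockdown.

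Without targets, both should stay near the same low background, since removing these brakes supplies no activating signal. PMA/ionomycin bypasses receptor-proximal signalling and should give similarly high responses, given equal granule content. Untreated cultures should resemble the non-specific control. I'll run it as planned, comparing background-subtracted responses within each run.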